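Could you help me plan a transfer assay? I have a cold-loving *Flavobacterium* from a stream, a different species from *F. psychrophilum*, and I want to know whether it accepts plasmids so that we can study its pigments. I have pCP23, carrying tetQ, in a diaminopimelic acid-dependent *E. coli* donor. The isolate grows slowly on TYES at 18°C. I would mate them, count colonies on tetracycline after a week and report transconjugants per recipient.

A quick count could credit your isolate with accepting a plasmid that it never received. In *F. psychrophilum* THCO2-90 mated with MFDpir, tetracycline-TYES plates can develop hundreds of recipient colonies by days 6–7, even with a plasmid-free donor. Whether your species does this is unsettled, so treat its tetracycline counts as unverified until a plasmid-free mating comes up blank.

1. Grow the donor carrying pCP23 with 100 µg/mL ampicillin and 0.3 mM diaminopimelic acid. Grow the same donor without the plasmid, supplying the supplement but no ampicillin.
2. Wash the cells and mate each donor with equal portions of one recipient culture. A workable starting point is 48 hours on TYES agar at 20°C.
3. Scrape each mating into 1 mL TYES. Spread both at the same density on tetracycline-TYES, leaving out diaminopimelic acid to remove the donor. Plate dilutions on plain TYES to count total recipients.
4. Incubate at 18°C and watch for at least 7 days. This comparison matters most, and an early look will miss a background that arrives late.
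5. If the control stays blank, keep tetracycline. Confirm clones by plasmid extraction and divide transconjugants by total recipients, correcting both for dilution and plated volume.
6. If the control grows, discard the frequency, because the count cannot tell you how many colonies are real. Replace the tetQ coding sequence with the gentamicin marker of pZXL5 by Gibson assembly, keep the expression signals, and sequence the product. Repeat both matings with gentamicin selection. In *F. psychrophilum*, 10 µg/mL largely prevents the background and gives transconjugants in about 3–4 days, so that is the first dose to try on your isolate.

Set up both matings with your existing vector now, and report a frequency only from a selection that leaves the control blank and yields clones containing the plasmid.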